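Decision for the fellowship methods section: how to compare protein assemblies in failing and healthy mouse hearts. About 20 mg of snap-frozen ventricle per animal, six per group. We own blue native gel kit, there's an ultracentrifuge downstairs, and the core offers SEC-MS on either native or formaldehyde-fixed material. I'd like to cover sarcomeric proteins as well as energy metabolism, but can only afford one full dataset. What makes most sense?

I'd propose native SEC-MS on all twelve hearts, plus a single unfractionated MS run of each insoluble pellet. Native extraction suits frozen tissue and covers both soluble metabolic enzymes and respiratory complexes. Fixing thawed tissue is harder to standardise, particularly when fibrosis differs between groups, and can leave myofibrils unextractable. Formaldehyde can also fail to hold Complex I, and possibly other assemblies in or facing the mitochondrial matrix, through SDS extraction, even when cytosolic complexes survive. Thawed heart may behave differently, but you would need a pilot showing that Complex I stays assembled before choosing fixation.

None of these methods preserves whole sarcomeres in a form you can separate. Promise assembly profiles for their soluble subcomplexes and chaperones, with the pellets reporting myofilament composition and changes in solubility.

Pulverise the tissue frozen, extract cold in near-physiological salt with about 1% digitonin or the core's preferred mild detergent, and collect around 40 fractions on a wide-pore column. Expect very roughly 1 mg of extracted protein per sample, usually enough for SEC and a blue native gel to check respiratory supercomplexes, which SEC resolves poorly. Pilot the extraction on spare ventricle, and process failing and healthy hearts in pairs.

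That comes to about 500 MS runs, so get a quote now and cut fractions before animals if necessary. If supercomplexes become the central hypothesis, make blue native gel slices your full MS dataset instead. I'd keep the ultracentrifuge for following up assemblies too large for the column.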